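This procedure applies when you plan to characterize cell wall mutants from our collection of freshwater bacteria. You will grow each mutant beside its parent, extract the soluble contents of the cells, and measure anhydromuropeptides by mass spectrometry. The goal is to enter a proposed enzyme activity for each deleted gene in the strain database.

1. Treat raised anhydro-tetrapeptide with lowered anhydro-tripeptide as ambiguous. In *Acinetobacter baumannii*, losing either the carboxypeptidase ElsL or the transpeptidase LdtAb causes it.
2. Search both extracts for UDP-MurNAc-tetrapeptide, which accumulates there without ElsL but not without LdtAb alone. Use UDP-MurNAc-pentapeptide to verify detection.
3. Confirm before annotating, because this distinction may not carry over to our isolates. If the tetrapeptide precursor accumulates, block fragment import and assay the purified enzyme. If it is absent, profile muramidase-digested walls for missing 3-3 cross-links and tripeptide stems before entering an activity.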